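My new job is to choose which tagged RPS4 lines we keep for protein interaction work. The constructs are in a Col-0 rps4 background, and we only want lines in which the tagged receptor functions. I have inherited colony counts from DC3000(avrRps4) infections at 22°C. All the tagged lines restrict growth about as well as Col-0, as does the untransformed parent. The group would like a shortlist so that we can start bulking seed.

I cannot shortlist from these counts. If the parent resists without any transgene, a dead receptor will pass as easily as a working one. I need conditions in which resistance depends on RPS4.

Temperature is the first thing to change. Columbia's backup resistance, partly due to SNC1, can conceal the loss of RPS4 at 22°C and give way at 24°C. I must not overshoot, because at 28°C even Col-0 loses resistance. That narrow window comes from one lab, and others have had mixed outcomes, so I will check it before screening.

First, I will grow and infect Col-0 and the parent at both 22°C and 24°C, consecutively if only one chamber is free. A probe goes at leaf height. Both runs get eight-hour days, 70% humidity and the same light level within 90–140 µmol photons/m²/s.

At four weeks, I will infiltrate each genotype with avrRps4 or empty-vector bacteria at 5×10⁴ CFU/mL, counting on days 0, 2 and 4. Protection equals mean log10 CFU with vector minus mean log10 CFU with effector. Col-0's protection minus the parent's is the amount a functional construct should restore.

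If both remain well protected, I will try slightly warmer. If Col-0 has no protection, I will suspect heat or the assay itself. Should a backup persist, I can investigate SNC1 and RPS4B by comparing wild type, singles and doubles with rps4 at both temperatures, since warming does not defeat every backup.

Once the difference repeats independently, I will test the tagged lines under those conditions with both strains. Any line that suppresses the vector control has elevated basal defense, which I must not mistake for rescue. The shortlist will contain lines that restore effector-specific protection, with background and temperature written beside each.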